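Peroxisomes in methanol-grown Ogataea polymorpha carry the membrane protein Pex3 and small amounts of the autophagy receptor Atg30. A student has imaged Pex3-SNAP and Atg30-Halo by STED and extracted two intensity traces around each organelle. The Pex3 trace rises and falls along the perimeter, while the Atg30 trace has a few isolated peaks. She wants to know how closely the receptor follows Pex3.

Write each trace as real signal plus independent noise from chance labelling and photon counting. The noise leaves the expected covariance unchanged but enlarges each variance. If q is real variance divided by total variance, each standard deviation grows by 1/√q. Pearson's r divides covariance by both standard deviations, so observed r ≈ true r × √(q1 × q2).

STED samples few molecules per spot, so scarce Atg30 has a small q. Illustrative values of 0.8 and 0.05 would leave only a fifth of the true correlation.

The remedy is to pool more receptor molecules per measurement, so record Atg30-GFP confocally. The outline still needs sharpness, so give Pex3 the more densely labelling Halo tag, silicon rhodamine and STED. Acquire GFP first, check registration, and correlate both intensities along the STED contour. Report r with receptor intensity and circularly shifted controls.

The price is a resolution of roughly 250 nm. The derivation does not prove that GFP performs better, and support comes from observed signal quality, so pilot the condition with the lowest expression.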